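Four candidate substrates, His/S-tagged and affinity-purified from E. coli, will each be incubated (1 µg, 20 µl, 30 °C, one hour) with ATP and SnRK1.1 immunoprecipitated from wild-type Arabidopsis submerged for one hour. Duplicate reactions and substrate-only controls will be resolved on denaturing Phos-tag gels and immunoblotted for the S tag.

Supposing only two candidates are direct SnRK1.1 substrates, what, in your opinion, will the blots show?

The antibody reports where S-tagged protein runs, and Phos-tag retards molecules carrying phosphate, whichever enzyme added it. Autophosphorylated SnRK1.1 and other plant proteins should therefore be invisible. Bacterial modifications or odd migration would also appear in the substrate-only lanes, while proteolysis by the immunoprecipitate would generally give faster bands. A new, slower band would thus most likely be phosphorylated substrate.

If a candidate were not a SnRK1.1 substrate, a co-precipitating kinase could still shift it, and substrate-only controls would not reveal that. However, 1 µg of a roughly 50 kDa protein is about 20 pmol, so a clear shift of a tenth requires about 2 pmol of phosphate transfer. That is much more than the trace labelling detectable with radioactive ATP. A contaminant would have to survive washing, remain active and recognise that particular candidate. This is possible, especially for a tightly associated kinase, but nothing here suggests that it would rival the enriched SnRK1.1.

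A real signal could also be hidden by low conversion. Kinase from submerged plants should already be activated and can bring its regulatory subunits with it, so an hour should give detectable product, provided that magnesium is present and phosphatases were inhibited during extraction.

The likeliest result is that the two direct substrates each show one or more slower bands in both duplicates, above a remaining unphosphorylated band. The other two should match their substrate-only controls. The shifted fraction reflects the extent of phosphorylation, whereas the distance shifted does not reliably count sites. Collapse of the bands with lambda phosphatase would confirm phosphate, and their loss with a kinase-inactive SnRK1.1 immunoprecipitate would strengthen the attribution to SnRK1.1.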